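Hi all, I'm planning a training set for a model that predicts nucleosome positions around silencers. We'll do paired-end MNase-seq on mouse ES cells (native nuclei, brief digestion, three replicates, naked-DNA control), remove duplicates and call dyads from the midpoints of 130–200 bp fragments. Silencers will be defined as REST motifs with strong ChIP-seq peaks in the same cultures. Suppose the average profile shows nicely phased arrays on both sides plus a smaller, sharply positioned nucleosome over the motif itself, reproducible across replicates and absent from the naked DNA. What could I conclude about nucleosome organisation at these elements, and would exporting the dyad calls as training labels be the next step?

A nucleosome protects about 147 bp, whereas the REST motif covers only about 21 bp, so REST's DNA-binding domain alone would not yield fragments in your window. However, REST is a large protein that recruits SIN3 and CoREST complexes, and the assembly can considerably outweigh a histone octamer of about 110 kDa. In native nuclei under brief digestion, cutting is limiting, so that assembly and some uncut flanking DNA could plausibly survive as a 130–200 bp fragment. Its midpoint would be called as a dyad, though evidence for such long factor-protected fragments is mixed across labs.

You have also selected sites with high REST occupancy, where a nucleosome would generally compete with the factor. A small, sharp peak exactly over the motif is what a bound complex would produce, although a real nucleosome in a minority of cells remains possible. Duplicate removal and replication make amplification artefacts and chance unlikely, and the naked DNA argues against MNase sequence preference. None of these identifies the protecting protein, because a REST footprint would also be reproducible and absent from naked DNA.

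The flanking arrays are much more secure, since repeated peaks at roughly 185–190 bp spacing are hard to explain without nucleosomes. You could conclude that REST-bound sites are flanked by phased arrays and carry a central protected particle of unknown composition. Exporting every call risks teaching the model to put a nucleosome exactly where one is displaced. Because that error would track the motif, it would be easy to learn and would score well on held-out data.

Before exporting, run H3 immunoprecipitation on the same kind of digest and compare recovery relative to input for central and flanking fragments of matched length. If the central fragments are recovered about as efficiently, keep them as nucleosomes with partial occupancy. If they are strongly depleted, remove the central calls and train on the flanking dyads.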